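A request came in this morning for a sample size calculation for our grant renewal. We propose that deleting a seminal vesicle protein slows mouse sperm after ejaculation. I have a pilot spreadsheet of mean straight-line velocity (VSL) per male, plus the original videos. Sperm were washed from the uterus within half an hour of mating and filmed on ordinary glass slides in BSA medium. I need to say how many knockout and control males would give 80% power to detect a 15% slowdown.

Before using the pilot mean and variance, I have to know whether they describe swimming. Albumin does not reliably stop ejaculated mouse sperm from binding glass by their heads, and in fresh samples most may bind. Their tails keep moving, so they can enter the motile average. With a fraction f anchored throughout, measured VSL ≈ (1 − f) × free VSL.

Our deletion could plausibly change f, since accessory gland secretions probably cause the binding. I might end up powering a study of adhesion. I'll inspect the videos for pinned heads, but the few free tracks may be too selective to rescue the pilot. We need new recordings.

1. I'll prepare slides and coverslips by dipping them, clean and warm, in molten 0.5–1% agarose in water, then draining and drying them.
2. The coated sides will face each other across spacers of about 100 µm. I'll rehydrate them in 37°C medium and drain before adding sperm.
3. The essential check is to run the same fresh ejaculate on coated and plain glass, because agarose is only a candidate. Spare epididymal sperm hardly bind and would prove nothing.
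4. I'll tally motile cells as free, intermittently bound or continuously bound. The surface passes at around 10% bound or less with flagellar activity intact. If it fails, I'll check for holes in the coating or move to poly-HEMA.
5. I'll repeat the pilot with short, matched times from mating and collection to filming, because adhesion changes with time.
6. Each male gets a VSL from unbound tracks and a bound fraction. If binding differs by genotype, I'll compare conclusions with and without bound tracks.

Then males per group is approximately n = 16s²/d², where s is the between-male standard deviation and d is 15% of the control mean, both taken from the new pilot.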